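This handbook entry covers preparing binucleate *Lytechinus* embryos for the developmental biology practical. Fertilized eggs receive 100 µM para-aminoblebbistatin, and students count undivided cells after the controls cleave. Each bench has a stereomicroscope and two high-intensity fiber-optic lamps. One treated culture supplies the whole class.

1. Wrap the culture in foil. Although called photostable, the drug can stop blocking purple urchin cleavage after 5–7 minutes of intense white light, without washout.
2. Hand out 200–300 µL portions for quick, dim viewing, then discard them. Bright lamps may prompt furrowing or full division, spoiling the count.
3. Before class, compare brightly lit and covered portions at matched temperatures. The effect is not established in *Lytechinus*, so try several exposures to set a viewing limit.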